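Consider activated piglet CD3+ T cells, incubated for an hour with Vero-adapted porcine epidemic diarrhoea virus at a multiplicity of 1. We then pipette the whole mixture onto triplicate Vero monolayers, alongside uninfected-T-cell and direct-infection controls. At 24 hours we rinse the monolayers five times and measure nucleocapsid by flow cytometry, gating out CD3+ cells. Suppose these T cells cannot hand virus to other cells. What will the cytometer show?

At first we might expect the Vero cells to stay negative. The T cells cannot pass virus on, we rinse five times, and any nucleocapsid held by the remaining T cells is removed by the CD3 gate.

That expectation requires the T cells to be the only route by which virus reaches the monolayer. But we transferred the whole mixture, including the inoculum. At a multiplicity of 1, every hundred thousand T cells came with about a hundred thousand infectious units. An hour is too short for most of these to decay, and even if the T cells removed a generous 90%, roughly ten thousand would remain free. This virus is adapted to Vero cells, so under conditions that let our direct-infection control work, it will enter within the first few hours and have time to replicate and spread. Rinsing at 24 hours cannot remove virus that is already inside cells, and the CD3 gate keeps those very cells in the analysis.

Our controls would not expose the mistake. The uninfected T cells bring no virus, and direct infection shows only that the monolayer is susceptible. To test transfer, we need to wash the T cells thoroughly before adding them and put the final wash onto separate monolayers to check for residual infectivity. We should also place washed T cells above a virus-permeable insert to see how much infection occurs without contact.

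As the experiment stands, the expectation of a negative result fails. We will see a clear population of CD3-negative, nucleocapsid-positive Vero cells, possibly approaching that in the direct-infection wells, while the uninfected-T-cell control stays at background. It will look like transfer even though the T cells have handed over nothing.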